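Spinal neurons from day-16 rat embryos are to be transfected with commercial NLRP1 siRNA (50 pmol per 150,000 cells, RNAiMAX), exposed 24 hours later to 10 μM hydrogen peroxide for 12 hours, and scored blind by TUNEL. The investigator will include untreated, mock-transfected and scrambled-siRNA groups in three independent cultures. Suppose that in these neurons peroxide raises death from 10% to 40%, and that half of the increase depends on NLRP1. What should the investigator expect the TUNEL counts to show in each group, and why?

Peroxide adds 30 percentage points of death, and half depends on NLRP1, so we have 15 points available to rescue. Suppose we got the wrong answer with every control looking fine. What those controls cannot show us is what the specific siRNA actually silenced.

Could it also hit NLRP3 or NLRC4? Shared protein domains rarely provide the close nucleotide match needed for cleavage. A chance seed match would have to suppress one substantially, and that sensor would also have to drive death in these neurons, so this is unlikely.

Incomplete knockdown is more plausible. However, RNAiMAX delivers siRNA to primary neurons reasonably well, the dose is ample, and we have 24 to 36 hours for protein to fall. If protection is roughly proportional, 70% depletion still rescues about 10 points. A parallel immunoblot would tell us how much we achieved.

We should therefore expect about 10% TUNEL-positive cells without peroxide, and about 40% with peroxide in untransfected, mock and scrambled groups, since NLRP1 remains intact. With NLRP1 siRNA and peroxide we expect roughly 25 to 30%, reaching 25% only with complete suppression. Death stays above baseline because the other half of the increase does not need NLRP1.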